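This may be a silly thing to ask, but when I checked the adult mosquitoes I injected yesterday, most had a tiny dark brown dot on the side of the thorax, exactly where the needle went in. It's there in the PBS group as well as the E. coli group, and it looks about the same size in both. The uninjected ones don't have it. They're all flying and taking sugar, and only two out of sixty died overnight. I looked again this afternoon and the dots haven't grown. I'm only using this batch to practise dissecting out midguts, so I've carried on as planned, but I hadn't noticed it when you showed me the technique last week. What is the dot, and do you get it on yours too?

The dot is melanin, essentially a scab, and it's normal after anyone's injections. Puncturing the cuticle activates an enzyme called phenoloxidase, which deposits dark pigment in the clot that seals the hole. The wound itself triggers this, which is why your PBS and E. coli groups look alike. It takes a few hours to become obvious, so you wouldn't have seen it on freshly injected mosquitoes during the demonstration.

Small dots, active mosquitoes and only two deaths out of sixty all suggest that your technique is good. The mark will probably stay for life and won't affect the midguts, so you were right to carry on. It's also a handy way to check that you're putting the needle in the same place each time.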